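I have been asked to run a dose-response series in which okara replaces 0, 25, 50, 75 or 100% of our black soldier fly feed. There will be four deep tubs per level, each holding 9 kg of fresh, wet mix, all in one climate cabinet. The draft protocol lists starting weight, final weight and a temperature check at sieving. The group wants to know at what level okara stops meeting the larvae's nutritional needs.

First I must bury a logger in the centre of every tub, recording from setup. Changing the okara share may also change when the mix heats itself. Tubs in one cabinet can be over 20 °C apart midway and agree at sieving, so the planned check could miss overheating entirely.

I will overlay the traces and daily larval weights before fitting anything. If temperatures stay together, heat is an unlikely explanation. If they separate, my dose curve describes okara plus its heating, and I need a cooled repeat before naming a nutritional limit.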